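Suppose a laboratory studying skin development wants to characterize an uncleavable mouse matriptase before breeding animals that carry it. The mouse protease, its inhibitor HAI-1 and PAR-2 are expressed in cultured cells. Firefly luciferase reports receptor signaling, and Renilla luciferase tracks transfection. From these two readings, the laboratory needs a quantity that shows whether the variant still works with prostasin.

Adding soluble prostasin is customary, but it confounds a nonfunctional variant with an unsuitable stimulus. Signal requires both competent matriptase and prostasin in a form that variant can use. Wildtype uses either form, whereas a locked zymogen may respond only to coexpressed, anchored enzyme. Silence is therefore informative only after cotransfecting full-length, active prostasin at fixed HAI-1.

Taking R = firefly/Renilla corrects for transfection, so induction = R(variant plus prostasin)/R(prostasin without matriptase). Expect near-wildtype induction if cleavage is dispensable, and about one with either protease catalytically dead. This reasoning rests on one mutant, so test both formats with the mouse proteins.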